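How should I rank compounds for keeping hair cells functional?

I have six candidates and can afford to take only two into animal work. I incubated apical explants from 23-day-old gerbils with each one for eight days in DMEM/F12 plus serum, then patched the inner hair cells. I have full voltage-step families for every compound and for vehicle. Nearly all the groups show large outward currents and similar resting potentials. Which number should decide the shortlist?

Best answer: Most people would rank by steady outward current relative to vehicle. Here that mostly ranks the slow delayed rectifier, because your baseline has probably regressed. Gerbil cells are recordable for at least eight days, but ordinary medium strips away fast BK current by about day 5 and brings back immature I_K1, about 100 pA by day 8.

Reanalyse BK near −25 mV, 0.7–1 ms after stepping from −84 mV. Look for I_K1 with negative steps from −64 mV, without fitting leak at very negative voltages. Similar resting potentials tell you little.

Then repeat the screen with free calcium near 40 µM, using roughly 2.2 mM HEDTA and checking the level. This restores resting transducer current that millimolar calcium suppresses, and helps preserve BK. Favour compounds that keep BK closest to acute values with little I_K1, judged against equally old vehicle cultures.

An apparent winner in your present medium might merely depolarise cells, as 40 mM potassium does, while a harmful transducer blocker might look much like vehicle. The timings are approximate and thinly supported, so confirm them before committing animals.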